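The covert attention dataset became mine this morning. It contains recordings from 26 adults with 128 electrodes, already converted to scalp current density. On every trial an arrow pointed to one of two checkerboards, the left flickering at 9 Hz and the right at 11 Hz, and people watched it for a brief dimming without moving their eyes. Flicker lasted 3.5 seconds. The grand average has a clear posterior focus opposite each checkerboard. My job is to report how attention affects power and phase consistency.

Those two foci are tempting, but they only tell me where the responses are large. Even if I picked them with conditions pooled, I would be betting that attention leaves the map's shape alone. The effect can be ipsilateral to a checkerboard whose response peaks contralaterally. Broadening of the response might explain that, though it is untested, and I cannot say how much sensitivity the peaks would cost. Ordinary contralateral gain is possible too, so I will test the difference everywhere.

1. I cut the opening 0.5 seconds, detrend, and Fourier transform three seconds, giving whole cycles of both tags.

2. For each electrode and condition, I use the trials' complex coefficients F to calculate evoked power as |mean(F)|² and coherence as |mean(F/|F|)|.

3. I subtract unattended from attended within each person, keeping tags and measures apart.

4. I give each electrode about seven neighbours and confirm that the hemispheres connect.

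5. I run a cluster-based permutation test on all 128 electrodes. Adjacent, same-sign paired t-values passing p < .05 are summed. Across 5,000 random sign flips of participants' entire difference maps, I store the largest absolute sum. The cutoff for one test is the 95th percentile, which Bonferroni correction raises to the 98.75th for my four.

6. I compare measures using (attended − unattended)/(attended + unattended) on cluster averages, taking the square root of power first. Each person's electrodes come from the other 25, since selection otherwise inflates the index.

Afterwards I will plot both conditions beside their difference to see whether it follows the response or sits elsewhere. Both tags fall in the alpha band, and spontaneous alpha is stronger ipsilateral to the attended side, so I also need to see a narrow peak at the tag relative to nearby bins. Cluster outlines will remain approximate and will not identify sources.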